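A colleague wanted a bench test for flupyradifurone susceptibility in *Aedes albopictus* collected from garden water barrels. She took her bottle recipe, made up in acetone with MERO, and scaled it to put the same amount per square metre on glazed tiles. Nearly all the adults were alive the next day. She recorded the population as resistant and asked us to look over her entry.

The entry should say "inconclusive". Scaling by area roughly works for insecticides in plain acetone, but those needing MERO can be about 10–200 times less potent on tiles, so susceptible adults might also survive. She should settle the MERO level first, starting near 2000 ppm and checking that it is harmless alone. Next she should test a susceptible colony on fivefold dilutions from 500 to about 0.006 mg/m², since the gap is uncertain for her species. She can then retest at a provisional dose of twice the concentration killing 99.9%, alongside standard bottles.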